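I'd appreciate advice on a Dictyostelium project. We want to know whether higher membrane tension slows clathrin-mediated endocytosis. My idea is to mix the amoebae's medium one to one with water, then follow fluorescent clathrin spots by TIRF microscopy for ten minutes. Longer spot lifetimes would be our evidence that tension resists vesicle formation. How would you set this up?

First establish whether dilution tightens your amoebae's membranes at all. Neutrophil-like HL-60 cells lacking WAVE reach about twice their volume in half-strength medium with no detectable lasting gain in tether force. Findings vary among laboratories, and Dictyostelium needs its own test, especially since its contractile vacuole expels water.

Use an optical trap to pull a thin membrane tube from each cell, recording force and cell volume. Add an equal volume of water carrying the medium's supplements, then follow both quantities in the same cells throughout your ten minutes. Give other cells undiluted medium as a sham, and include a treatment known to alter force. This is a feasible design, though it hasn't been ranked against alternatives.

Confirm swelling, then subtract the sham's force change from the diluted cells' change. A failed positive control or a wide confidence interval means the assay needs work. A sound assay that excludes a meaningful increase means trying more water and remeasuring intact cells. Once force clearly exceeds sham, film clathrin at that dilution and time, with controls for other osmotic effects.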